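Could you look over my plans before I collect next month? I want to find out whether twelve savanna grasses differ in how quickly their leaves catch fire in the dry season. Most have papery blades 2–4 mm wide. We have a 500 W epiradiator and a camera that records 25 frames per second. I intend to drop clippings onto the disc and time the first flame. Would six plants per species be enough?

Reduce the heating before deciding on numbers. Blades that fine can ignite the instant they touch the disc, leaving every species at nearly zero however many plants you collect.

1. Mount 2-mm wire mesh about 1 cm above the disc. Aim for a thermocouple reading of 370–400 °C at the empty mesh, with steady upward airflow of 0.1 m/s.
2. Load 0.2 g of 2-cm pieces. Less may not light, and more makes pile height matter.
3. Try your thinnest, driest grass and your thickest, wettest one. Raise the mesh if flaming is immediate, and lower it if they only smoulder. Lock the height once both flame and the quickest clearly outlasts placement.
4. Count frames from placement to flame. Expect roughly one to four seconds.
5. Run each plant fresh, kept sealed for no more than 48 hours, and after at least 48 hours at 70 °C, since moisture can drive apparent species differences.

Choose plant numbers from the variance in your pilot. These settings rest on limited evidence, so confirm that your final delays stay clear of your timing limit.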